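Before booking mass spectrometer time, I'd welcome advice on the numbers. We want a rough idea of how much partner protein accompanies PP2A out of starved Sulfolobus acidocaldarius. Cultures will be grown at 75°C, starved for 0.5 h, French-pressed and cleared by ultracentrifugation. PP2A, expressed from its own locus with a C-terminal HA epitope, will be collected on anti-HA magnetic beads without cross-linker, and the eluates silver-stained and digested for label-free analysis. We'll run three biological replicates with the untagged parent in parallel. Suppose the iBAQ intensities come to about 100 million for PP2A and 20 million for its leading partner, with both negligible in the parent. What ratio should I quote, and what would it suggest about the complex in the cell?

iBAQ divides summed intensity by the number of theoretically observable peptides, so it approximates molar abundance. Your values give 20/100, or 0.2, with negligible background to subtract. Calculate this within each replicate, and allow roughly twofold uncertainty because peptides differ in their response.

Could the HA tag make that unrepresentative? It would have to alter PP2A's abundance or partner binding substantially, either directly or by disturbing a neighbouring gene. A nine-residue epitope at the native locus is a small change, and nothing here suggests an effect large enough to matter for a rough estimate.

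The ratio describes what survives lysis and washing. Without cross-linker, partner can dissociate while PP2A stays on the beads, so occupancy in the cell may be higher.

I would quote about one partner molecule per five PP2A molecules recovered. Assuming one copy of each per complex, roughly a fifth of the recovered PP2A carries that partner, consistent with a sizeable partner-bound pool of soluble PP2A in starved cells.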